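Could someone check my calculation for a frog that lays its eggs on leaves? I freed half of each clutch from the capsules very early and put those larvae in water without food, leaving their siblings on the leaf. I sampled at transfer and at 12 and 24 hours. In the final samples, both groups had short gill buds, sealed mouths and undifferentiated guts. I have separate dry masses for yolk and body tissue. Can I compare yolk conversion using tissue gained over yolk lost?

Yes, that ratio suits your experiment.

It becomes misleading when larvae in water are developed enough to swallow microbes or debris that their enclosed siblings cannot reach. Swallowed material can then add mass that gets credited to yolk, even though nobody supplied food. Your larvae still had sealed mouths and undifferentiated guts at the last sample, so they could not have eaten at any point. You can go ahead with the ordinary analysis.

1. For each clutch, take the mean dry tissue mass and mean dry yolk mass at transfer. These are the starting values for both treatments, since weighing is destructive and you cannot follow individuals.
2. For each clutch, treatment and later age, subtract starting tissue mass from mean tissue mass to get the gain. Subtract mean remaining yolk from starting yolk to get the loss.
3. Divide the gain by the loss. This is conversion efficiency.
4. Divide yolk loss by elapsed time as well. This is the rate of yolk use, and it matters because a larva can grow larger by spending yolk faster at the same efficiency.
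5. At each age, subtract the leaf value from the water value within each clutch. Report the mean difference and its confidence interval for both rate and efficiency, treating clutches as the replicates.
6. Compare the mass changes with your balance's precision. A small yolk loss makes the ratio noisy, so the 24-hour estimate will probably be steadier than the 12-hour one.

If the aquatic larvae lost more yolk but built similar tissue per unit lost, report faster yolk use. If they built more tissue per unit lost, report more efficient conversion. Both can be true at once. State the final developmental stage in your methods so that readers can see why you attribute the growth to yolk.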